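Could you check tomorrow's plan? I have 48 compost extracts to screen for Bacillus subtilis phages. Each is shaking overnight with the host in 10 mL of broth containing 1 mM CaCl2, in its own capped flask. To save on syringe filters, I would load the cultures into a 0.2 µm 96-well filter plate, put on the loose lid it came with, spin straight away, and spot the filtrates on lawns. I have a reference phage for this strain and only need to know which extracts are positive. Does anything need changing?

Your plan is fine, including the ordinary lid.

The cover becomes critical when hosts grow for hours or days in a filter plate whose bare membranes rest on a sample. Those wells can lose liquid under a loose lid despite the reservoir beneath them, so they need adhesive PCR film to protect the yield. Your phages are multiplying in capped flasks. The cultures will spend only minutes in the plate, where evaporation will be negligible and drainage through the membrane is exactly what you want.

1. Prepare a host-only culture as a negative control and a dilution of your reference phage as a positive control.
2. Take about 1 mL from each flask. Briefly pellet the cells and compost particles so that they do not clog the membranes.
3. Leave the underdrain attached and align the filter plate over a sterile collection plate.
4. Load about 200 µL of each supernatant and control, staying within the capacity of both plates. Change tips between samples and record their positions.
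5. Put on the supplied lid, check that the stack clears the rotor, balance it, and spin at 2,000 × g for 10 minutes.
6. Look for wells that have retained liquid. Clarify those samples again and run them through unused wells.
7. Spot about 5 µL of each filtrate and its tenfold dilutions on B. subtilis overlays. Let the spots dry and incubate as you normally do.
8. Score an extract as positive when dilution reveals separate plaques. Pick and replate one to confirm it, since antibacterial substances can also clear an undiluted spot.

Expect titres within roughly twofold of what syringe filters would give, which is adequate for this screen. If both controls behave, record the blank samples as having no phage detected on this host.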